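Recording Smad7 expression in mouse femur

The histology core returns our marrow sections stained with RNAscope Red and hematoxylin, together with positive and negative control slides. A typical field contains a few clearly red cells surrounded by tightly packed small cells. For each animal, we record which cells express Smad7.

Those tightly packed, hematoxylin-dark nuclei can hide red dots, so brightfield alone will probably undercount positives.

1. Image each field through a TRITC/Cy3 filter as well as in brightfield, because the existing red product fluoresces.
2. Count fluorescent dots inside brightfield outlines, using the identically imaged negative control to exclude background.
3. Enter "not detected" only when fluorescence is below threshold and the positive control worked, since degraded RNA also looks blank.
4. Compare both readings of the same cells, because evidence for the undercount is only qualitative.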